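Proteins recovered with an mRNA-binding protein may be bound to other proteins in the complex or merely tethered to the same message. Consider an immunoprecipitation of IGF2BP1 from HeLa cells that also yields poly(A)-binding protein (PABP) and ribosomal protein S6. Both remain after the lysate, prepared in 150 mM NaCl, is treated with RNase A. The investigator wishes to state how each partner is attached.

Resistance at a single salt concentration is ambiguous. At 150 mM NaCl, some ribonucleoprotein particles survive 100 µg/mL RNase A, and their RNA-tethered components therefore appear RNA-independent. Tight packing is the presumed cause, although it has not been observed directly and its prevalence is unknown.

To resolve the ambiguity, adjust paired aliquots to 150, 450 and 600 mM NaCl before digestion. One member of each pair receives RNase A at 100 µg/mL, and the other receives buffer. After identical incubation, immunoprecipitation and washing, calculate for each concentration:

Retention = (partner/bait with RNase) ÷ (partner/bait without RNase)

Use about four independent experiments, and give most weight to the highest concentration at which the untreated aliquot retains the partner. Retention that declines from about one as salt rises indicates a protected RNA bridge. Retention that remains near one suggests linkage through protein, without establishing direct contact. An interaction destroyed by salt alone should be retested at an intermediate concentration. Persistent PABP requires a further test with RNase I, because RNase A cleaves poly(A) poorly.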